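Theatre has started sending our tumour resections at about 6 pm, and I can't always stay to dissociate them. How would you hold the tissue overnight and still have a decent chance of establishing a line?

I'd keep the tissue in cold medium in the fridge and dissociate it first thing next morning. Many tumours will still give a line after 12 to 18 hours at 4°C, although you should expect some loss of yield.

For brain tumours, use Hibernate-A with 2% B27, GlutaMAX and penicillin/streptomycin, as it holds its pH in air. For other solid tumours, use HEPES-buffered Advanced DMEM/F12 with antibiotics, or MACS Tissue Storage Solution. Ordinary DMEM/F12 with 15 mM HEPES will do if that's all you have. Avoid plain saline, and leave out serum if you're deriving serum-free lines.

On arrival, rinse off blood, remove obviously necrotic or cauterised tissue, and cut large specimens into roughly 5 mm pieces. Submerge them in at least ten volumes of cold medium, cap tightly and keep them away from the back of the fridge, where they can freeze. Snap-freeze or fix any reference pieces now, since RNA and metabolites will change overnight.

In the morning, mince in fresh medium and digest gently with DNase I at about 0.1 mg/ml to limit clumping. Plate densely, adding 10 µM Y-27632 for the first few days if the tumour is epithelial. I'd also plate a few undigested fragments, which sometimes grow when single cells don't.

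If the wait will be much over 24 hours, as on a Friday, mince to about 1 mm and freeze in CryoStor CS10 or medium with 10% DMSO. Use a controlled-rate container at −80°C, then move the vials to liquid nitrogen.

Leave labelled tubes of medium in theatre's specimen fridge, with a clear "fresh tissue, no formalin" instruction, so samples are safe even when you've already left.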